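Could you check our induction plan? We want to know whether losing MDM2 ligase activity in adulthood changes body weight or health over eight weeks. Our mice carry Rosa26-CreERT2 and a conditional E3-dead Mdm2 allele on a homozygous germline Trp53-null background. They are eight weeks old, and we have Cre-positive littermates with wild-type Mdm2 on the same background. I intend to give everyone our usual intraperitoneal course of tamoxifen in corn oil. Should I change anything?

The Trp53-null background is the deciding detail, and it means you can keep your intraperitoneal course.

With intact p53, switching on E3-dead MDM2 lets p53 accumulate. An abdominal dose of tamoxifen in oil can then severely injure the gut in mutants alone, making a survivable genotype look lethal. That would call for subcutaneous dosing. Your mice have no p53 to accumulate, so this reason for changing route is absent.

Confirm the genotypes, balance the groups for age and sex, and inject both on your approved schedule. Weigh daily during induction and the following week, then regularly to week eight. Verify switching by allele-specific PCR in a few animals shortly after dosing, and repeat it at the end, since unswitched cells can repopulate tissues.

Mice lacking p53 develop spontaneous tumors, particularly thymic lymphomas, so allow for some losses and necropsy any animal that reaches a humane endpoint. Then compare weight and health with the identically treated littermates in the ordinary way.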